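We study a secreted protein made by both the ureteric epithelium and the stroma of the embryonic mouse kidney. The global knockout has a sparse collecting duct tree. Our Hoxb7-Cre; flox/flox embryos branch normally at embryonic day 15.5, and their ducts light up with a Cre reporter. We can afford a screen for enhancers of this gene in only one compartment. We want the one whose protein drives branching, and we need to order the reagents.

The usual approach is elimination: the epithelial mutant is normal, so screen the stroma. Its flaw is the assumption that the epithelium lost the gene. The reporter shows recombination only at its own locus, and an early, trusted driver can cut another allele poorly.

Consider how a normal kidney could arise. Let p be the fraction of target alleles deleted. If deletions pair up within cells, a fraction p of cells is null. If they are spread as widely as possible, half the alleles go before any cell loses both, leaving max(0, 2p − 1) null. At p = 0.8, therefore, 20–40% of cells keep a working copy and may supply their neighbors. Normal branching fits both an unneeded source and a partly removed one, so it cannot yet choose your compartment.

1. Measure p by quantitative PCR for the floxed exon in epithelium sorted during branching. It equals one minus the normalized mutant-to-control ratio.
2. Repeat with an independent ureteric driver. Even a later one can reveal a missed defect. Include Cre-only controls, and consider flox/null animals if deletion is partial.
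3. Score the traits altered in the global knockout, including angles and normalized spacing of identified branches. Examine several stages, concentrate on branches formed after each driver starts, and report the fraction of embryos affected.
4. If the drivers disagree, compare their efficiencies and look for deletion outside the epithelium.
5. Test the stroma directly, remembering that both sources may be required.

Hold the order and record: "No branching defect was detected in Hoxb7-Cre; flox/flox embryos at day 15.5. Deletion may be incomplete, so an epithelial requirement is not excluded." Drop the epithelium only after showing timely, near-complete loss, ideally with both drivers agreeing. Experience differs between labs, so let step 1 tell you whether your cross has this problem.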